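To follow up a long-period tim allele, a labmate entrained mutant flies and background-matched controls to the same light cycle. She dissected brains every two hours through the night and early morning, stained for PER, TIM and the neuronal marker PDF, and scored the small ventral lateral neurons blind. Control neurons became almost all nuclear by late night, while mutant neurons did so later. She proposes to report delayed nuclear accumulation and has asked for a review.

Most people would first plot nuclear fraction against time for each genotype and compare the curves, and that is the right analysis here.

Slow PER and TIM entry needs extra care when it comes from transfected S2 cells. Some sublines appear to lack sufficient importin α1, so cultures are tested with and without the full-length protein before their lag is interpreted. Her measurements come from pacemaker neurons in the fly, where importin α1 supply does not appear to limit period, and her controls reach essentially complete entry. She has no reason to add an importin condition.

She should keep cytoplasmic, uniform and nuclear scores separate, calculate the fractions for each brain, and compare onset and plateau between genotypes. Brains should serve as the replicates, because neurons from one animal are not independent. The estimated shift should carry an uncertainty that respects the two-hour sampling interval.

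If the difference holds across independent collections, she can report as planned that the allele delays nuclear accumulation of PER and TIM in these pacemaker neurons.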